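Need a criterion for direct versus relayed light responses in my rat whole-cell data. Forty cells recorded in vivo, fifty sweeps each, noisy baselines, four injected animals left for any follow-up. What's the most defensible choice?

I'd require both short latency and low jitter, call those cells "putatively monosynaptic", and spend the four rats validating the cutoffs. Reasonable starting values are onset within 5 ms of light onset and a standard deviation below 1 ms, allowing longer latencies for long conduction paths or weak light.

For the existing forty cells:

- Keep sweeps with a quiet prestimulus baseline, using one automatic rule, since up states obscure onsets.
- Count a response when the average exceeds three standard deviations of its own baseline. Run the same detector on prestimulus windows to estimate false positives.
- Find onset by extrapolating a line through the 20 to 80% rise back to baseline, because threshold crossings make small EPSPs look late.
- Measure jitter only where single sweeps are resolvable, and label the remaining responders unclassified. Bootstrapping the average gives onset uncertainty, which is different from jitter.
- Plot latency against jitter and show that your conclusion survives shifting the cutoffs.

In the remaining rats, measure timing at your original light settings, then apply 1 mM TTX alone to the surface until current injection no longer evokes spikes. Test with strong light before and after, about 20 mW in a 400 µm spot, which can drive direct release without spikes. Survival supports direct input, although failure doesn't exclude it. These are mouse settings, so if early responses vanish, check illumination and expression, then consider 4-AP. Expect one cell per animal because washout is slow, enough only to spot check your cutoffs.

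If your main claim depends on the proportion connected, use two of those rats for slices, where you can test more cells with TTX plus 4-AP, though the latency cutoffs won't transfer.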